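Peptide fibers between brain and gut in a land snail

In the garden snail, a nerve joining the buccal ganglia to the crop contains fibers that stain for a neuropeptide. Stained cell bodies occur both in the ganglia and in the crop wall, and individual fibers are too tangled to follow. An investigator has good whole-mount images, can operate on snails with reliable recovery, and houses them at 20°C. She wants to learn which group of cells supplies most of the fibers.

Ligation can answer this, provided the animal survives long enough for disconnected axons to lose their staining. Transport rates suggest that peptide will collect beside a ligature overnight, but such a buildup may never become visible. Fading probably depends on degeneration, whose pace cannot be calculated from transport speed.

In the esophageal nerve of Aplysia near 15°C, the working interval is three days, and one or two days is unreliable. That figure has slender support, and a warmer land snail needs its own time course.

Tie the nerve midway along its length, firmly enough to interrupt the axons, and leave its partner intact. Fix animals at several intervals, for example two, three, five and seven days. Stain each pair together and compare both segments along their length with the intact nerve. Adopt an interval at which the change is reproducible.

Loss between ligature and ganglion points to cells in the crop, whereas loss toward the crop points to the ganglia. An unchanged nerve supports neither conclusion. Verify the assignment by combining biocytin backfills with immunostaining.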